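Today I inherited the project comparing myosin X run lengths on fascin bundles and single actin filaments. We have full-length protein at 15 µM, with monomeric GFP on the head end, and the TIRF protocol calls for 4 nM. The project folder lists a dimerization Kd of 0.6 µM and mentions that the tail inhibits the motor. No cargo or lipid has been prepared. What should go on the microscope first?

I should use the native protein, held at 15 µM until the chamber is ready, then diluted to 4 nM and loaded immediately. Each chamber gets its own dilution.

The equilibrium figure of about 1% dimer describes where the sample ends up. It starts near 87%, and I cannot deduce the decay rate from Kd. Tail inhibition should leave enough active molecules without cargo or a zipper.

Lingering dimers are the probable explanation for such runs, but their lifetime is unmeasured. I will plot run frequency against time since dilution to find my working window.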